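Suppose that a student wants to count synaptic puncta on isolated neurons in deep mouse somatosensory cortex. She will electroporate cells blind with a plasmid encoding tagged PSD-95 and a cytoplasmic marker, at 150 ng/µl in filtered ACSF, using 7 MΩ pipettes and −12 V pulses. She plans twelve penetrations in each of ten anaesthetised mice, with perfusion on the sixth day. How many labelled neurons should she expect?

The usual concern is insufficient time for expression, but six days lies within the normal window of four to seven.

More important is that a liquid designed to bathe cells will be pressed against one whose membrane is being opened. Whenever that barrier is breached, outside fluid can enter and may disturb the gradients on which the cell depends. A signal that reports touching the cell cannot say whether it will recover afterwards.

Here the liquid is sodium-rich ACSF, and the reassuring signal is pipette resistance. The student should expect plenty of good contacts and few or no labelled neurons. This is a practical finding from one laboratory working in mouse cortex, and ionic injury is only its suggested explanation. She could easily use all ten mice and then blame the tagged construct.

She should replace the ACSF with internal solution containing 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Each approach should end at an 8–10% rise in resistance, and silent contacts should be abandoned unless brief current pulses evoke spikes. A cautious budget is then two labelled neurons per mouse, or about twenty overall before losses to incomplete fills. She should check that rate in the first two or three brains.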